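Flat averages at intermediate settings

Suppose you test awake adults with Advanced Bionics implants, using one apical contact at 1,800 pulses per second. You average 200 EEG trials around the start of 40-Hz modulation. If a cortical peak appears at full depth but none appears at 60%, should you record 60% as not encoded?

**Interpretation:** Adults with Cochlear Ltd devices, stimulated apically at 900 pulses per second, usually lack that peak at 50–75% despite neural locking to the modulation. If your device behaves likewise, you would understate encoding.

**Action:** Also test those trials' complex 40-Hz coefficients with Hotelling's T², using the mastoid opposite the implant. Avoid 1-ms artifact interpolation, which erases everything at your rate. For each user, plot unwrapped phase lag in degrees at 34, 37, 40 and 43 Hz, at full depth. Slope/360 gives seconds: 30–50 ms indicates neurons, and near zero indicates artifact. If neither neural response is demonstrated, test behaviorally.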